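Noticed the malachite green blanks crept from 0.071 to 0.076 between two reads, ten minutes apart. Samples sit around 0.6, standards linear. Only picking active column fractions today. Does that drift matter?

No, that drift doesn't matter for picking fractions. A rise of 0.005 is about 1% of your signal, and slow creep is normal because ATP or GTP hydrolyses in the acidic reagent.

Subtract the blank from the same read and go ahead with your fractions. When you come to measure specific activity, keep the time between adding reagent and reading the same for every well.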